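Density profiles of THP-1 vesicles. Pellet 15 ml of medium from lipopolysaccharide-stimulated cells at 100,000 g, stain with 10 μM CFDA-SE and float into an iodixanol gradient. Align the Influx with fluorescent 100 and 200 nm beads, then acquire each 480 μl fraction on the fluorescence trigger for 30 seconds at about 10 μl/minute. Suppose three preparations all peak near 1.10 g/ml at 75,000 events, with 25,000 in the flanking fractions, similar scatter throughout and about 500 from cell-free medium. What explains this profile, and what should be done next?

Your 30-second acquisition samples about 5 µl, so the peak corresponds to 2,500 events per second, or roughly 15 million per ml as run. The first question is whether vesicles share the laser focus, since that would affect the peak more than the flanks and would not cancel. With a detection window of roughly a few microseconds, only around 1% of events should overlap with another detectable particle. Serious distortion would need a much higher rate or a large crowd of subthreshold particles. Similar scatter across a threefold change in counts argues against that crowd, and ordinary coincidence would flatten a peak anyway.

Your fractions also differ in iodixanol content. Viscosity can change the volume delivered by a pressure-driven instrument, and refractive index affects scatter. However, both change steadily along the gradient and only modestly between neighbours, so they cannot plausibly produce a threefold rise followed by a threefold fall.

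Finally, cell-free medium lacks the proteins and debris released by cells, so it is not a perfect blank. It does put the contribution from medium and processing below 1% of the peak, assuming it was stained identically. Upward flotation handles most of the remainder, because free dye and protein aggregates should stay near the dense loading zone, whereas membrane vesicles rise to about the density you see.

The likeliest explanation is a real population of cell-derived, CFSE-labelled vesicles banding near 1.10 g/ml. The peak fraction holds roughly 7 million detectable particles, multiplied by any dilution before acquisition. The beads align the instrument but do not give vesicle diameters. Next, collect the peak and its shoulders, confirm identity with CD9, CD63 or CD81 and detergent sensitivity, and include a short dilution series when reporting concentrations. If you want to attribute release to lipopolysaccharide, compare with unstimulated cultures matched for cell number and viability.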